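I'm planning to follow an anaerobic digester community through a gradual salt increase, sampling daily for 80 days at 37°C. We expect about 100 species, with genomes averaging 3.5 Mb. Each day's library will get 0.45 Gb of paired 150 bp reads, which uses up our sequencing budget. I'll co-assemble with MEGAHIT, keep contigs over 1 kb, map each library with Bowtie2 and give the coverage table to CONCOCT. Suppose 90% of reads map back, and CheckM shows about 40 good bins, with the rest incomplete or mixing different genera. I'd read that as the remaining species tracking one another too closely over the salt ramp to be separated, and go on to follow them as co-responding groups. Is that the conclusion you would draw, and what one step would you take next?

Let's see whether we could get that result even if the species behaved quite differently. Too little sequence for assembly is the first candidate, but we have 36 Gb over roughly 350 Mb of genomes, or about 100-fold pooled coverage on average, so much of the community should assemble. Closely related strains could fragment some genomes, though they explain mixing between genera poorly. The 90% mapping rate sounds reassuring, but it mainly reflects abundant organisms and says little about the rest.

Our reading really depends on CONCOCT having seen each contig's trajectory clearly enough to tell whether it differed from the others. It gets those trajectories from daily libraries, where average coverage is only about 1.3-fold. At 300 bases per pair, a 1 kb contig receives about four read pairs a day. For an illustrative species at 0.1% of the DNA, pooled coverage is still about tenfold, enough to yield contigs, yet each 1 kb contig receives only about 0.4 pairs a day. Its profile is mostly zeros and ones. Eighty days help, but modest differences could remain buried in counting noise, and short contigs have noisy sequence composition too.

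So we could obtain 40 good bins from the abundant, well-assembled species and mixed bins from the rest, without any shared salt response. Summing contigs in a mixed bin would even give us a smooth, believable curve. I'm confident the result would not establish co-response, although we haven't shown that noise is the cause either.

Can we get better measured profiles from the reads we already have? The salt rises gradually, so neighbouring days should be similar enough to combine. Summing eight consecutive days gives ten profiles at about tenfold coverage for an average species. Its 1 kb contigs then receive about 34 pairs per window, and counting noise falls from nearly 50% to about 17%. Our rarer species gets three or four pairs, so most of its zeros disappear. That matters because CONCOCT adds a pseudocount and takes logarithms, which represents counts near zero poorly, though labs report mixed results on whether many shallow samples actually give worse bins.

This shows that each value becomes steadier, but it doesn't tell us how much the bins will improve, or whether they will. We could blur brief fluctuations that distinguish species, and we can't recover sequence that never assembled. We therefore need to make the comparison on these data.

We should hold off on calling these co-responding groups, sum the counts into ten eight-day windows, and rerun CONCOCT on the same contigs, comparing CheckM completeness and contamination with the original run. If mixed bins resolve into good genomes, those species were separable after all. Any that remain mixed should be reported as unresolved, since rarity or poor assembly could still explain them.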